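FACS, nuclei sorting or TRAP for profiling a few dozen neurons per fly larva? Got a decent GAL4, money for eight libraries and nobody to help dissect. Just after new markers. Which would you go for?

I'd go for nuclei sorting from frozen whole larvae. You can stockpile animals on your own, skip dissection and avoid losing fragile neurons during dissociation. Nuclear RNA is quite adequate for finding markers. First check your GAL4 throughout the larva, because even modest salivary gland or gut expression could swamp your neurons.

Cross it to a nuclear envelope tag such as UAS-unc84-2xGFP, since soluble nuclear GFP can leak out. Freeze roughly 300 to 500 staged larvae per replicate. Dounce in cold nuclei buffer with about 0.1% Triton X-100 and RNase inhibitor, strain out the cuticle, filter at 40 microns and stain with DAPI. Set gates on GFP-negative larvae, excluding clumps and polyploid nuclei, and aim for 500 to 1,000 nuclei straight into lysis buffer. Do a pilot to measure recovery and sorting time. If they are too rare to sort cleanly, the same tag allows anti-GFP bead capture.

Spend the libraries on four independent collections of your neurons and four of pan-neuronal nuclei, using nSyb-GAL4 with the same tag. A whole-larva reference would mostly give you generic neuronal genes. Use a low-input kit such as SMART-Seq, sequence about 20 million reads each and count intronic reads too. Check a known marker by qPCR on the cDNA before committing to libraries.

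Whole-cell FACS gives more RNA per cell and becomes attractive if expression outside the nervous system forces you to dissect anyway, but expect 50 to 100 brains per session. TRAP is the option if you have no sorter, though with so few cells per animal, background binding can overwhelm the signal.

Rank candidates by enrichment and consistency, then test the best ten or so by HCR in situ or existing T2A-GAL4 lines.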